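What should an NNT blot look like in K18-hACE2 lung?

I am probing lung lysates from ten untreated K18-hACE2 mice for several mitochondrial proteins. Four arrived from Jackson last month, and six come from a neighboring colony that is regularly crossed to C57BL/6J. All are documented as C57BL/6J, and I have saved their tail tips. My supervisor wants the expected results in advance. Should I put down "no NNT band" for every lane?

Best answer: For now, either result is plausible in every lane. The line began on a mixed background that included SJL/J, whose Nnt is intact. Your four purchases could all express it, and backcrossing does not guarantee that the other six match one another.

Use those tail tips for a PCR that detects both the intact and deleted alleles. Predict a full-length band for any mouse with at least one intact copy, and none for a mouse with two deleted copies. Record each result separately from the strain name, however reliable the documents seem.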